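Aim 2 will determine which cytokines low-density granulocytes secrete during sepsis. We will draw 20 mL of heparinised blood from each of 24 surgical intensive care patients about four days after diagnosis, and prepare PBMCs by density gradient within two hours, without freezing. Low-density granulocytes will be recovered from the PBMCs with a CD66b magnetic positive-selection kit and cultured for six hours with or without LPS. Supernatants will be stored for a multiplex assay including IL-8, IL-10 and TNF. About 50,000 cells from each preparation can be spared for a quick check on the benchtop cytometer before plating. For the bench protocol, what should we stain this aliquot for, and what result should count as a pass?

Your cells will come from a septic PBMC layer, where granulocytes sit alongside plenty of monocytes and lymphocytes. CD66b selection should enrich them well, so the question is which leftovers could distort these particular cytokines.

A few lymphocytes should contribute little during six hours with LPS. Eosinophils also carry CD66b, but are usually scarce in sepsis and unlikely to dominate. Monocytes matter more, because each can make far more TNF and IL-10 than a neutrophil. A preparation that is 97% granulocytes and 3% monocytes could look excellent while giving you a largely monocytic signal. They therefore need their own limit.

Restaining for CD66b seems natural, but the selection antibody may occupy the epitope and make good cells look negative. CD15 avoids that problem. CD16 would miss immature granulocytes, which you want to count, and HLA-DR is an unreliable monocyte marker here because sepsis lowers it. CD14 read against CD15 should work, since granulocytes are generally CD15 bright and CD14 dim or negative, while monocytes show the reverse.

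Fresh processing makes extensive death unlikely, although a viability dye is worthwhile because damaged cells secrete poorly and can leak stored IL-8. Cell numbers are no obstacle either. If you acquire 20,000 live leukocytes, 0.5% contamination gives 100 events, enough for a useful estimate. CD45 will keep residual red cells and debris out of that denominator.

I would stain one tube for CD45, CD15, CD14 and viability. Pass preparations with at least 90% viability, where at least 95% of live leukocytes are CD15-bright granulocytes and no more than 0.5% are CD14-bright monocytes. As precautions, set the gates beforehand on unseparated patient PBMCs, and check afterwards whether TNF and IL-10 track the residual monocyte percentage. I am confident in the panel, but only moderately sure of the cutoff, since a faint IL-10 signal could still come from monocytes in a passing preparation.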